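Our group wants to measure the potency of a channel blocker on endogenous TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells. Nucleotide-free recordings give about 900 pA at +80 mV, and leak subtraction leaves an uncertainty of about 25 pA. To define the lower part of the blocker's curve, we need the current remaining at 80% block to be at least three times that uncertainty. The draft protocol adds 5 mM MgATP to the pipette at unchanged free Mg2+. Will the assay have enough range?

The range depends on how much current survives the pipette solution before any blocker is applied.

1. Start from what is recorded. The signal is channel current plus leak and noise. MgATP reduces the channel current, but there is no reason for the 25 pA uncertainty to fall with it.

2. Derive the requirement. At 80% block, one fifth of the baseline I remains. You need 0.2I ≥ 75 pA, so I must be at least 375 pA.

3. Describe the baseline. Dialysis sets MgATP to the pipette concentration c. If the ratio of inhibited to remaining current is (c/IC50)^h, and block is complete at saturation, then I = I0 / (1 + (c/IC50)^h), where I0 is 900 pA.

4. Insert native parameters. Treating the channels as insensitive, as reported for overexpressed heteromers, would predict a comfortable 180 pA at 80% block. However, native TRPM6 only moves the IC50 from about 1.5 to 3.2 mM. Use 3.2 mM and h = 1.8. Holding free Mg2+ steady controls a separate inhibitor and does not remove this effect.

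5. Evaluate the draft. At 5 mM, about 30% survives, or roughly 280 pA. The blocker would leave about 55 pA, which fails your requirement.

6. Solve for the limit. Rearranging gives c = IC50 × (I0/I − 1)^(1/h). With I = 375 pA, the ceiling is about 3.9 mM. That leaves no margin for smaller cells, so choose 2 mM, at the low end of the cytosolic range. It predicts a baseline of 630 pA and a residual of about 125 pA.

7. Test the prediction, since it rests on a fitted curve and may shift with free Mg2+. Interleave nucleotide-free and 2 mM recordings, measuring at +80 mV after about 400 seconds. If the ratio is far from 0.7, titrate MgATP, refit and repeat step 6.

Finally, set cell numbers from the amplitude and variance in the chosen solution, and report its MgATP concentration alongside the blocker's potency.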